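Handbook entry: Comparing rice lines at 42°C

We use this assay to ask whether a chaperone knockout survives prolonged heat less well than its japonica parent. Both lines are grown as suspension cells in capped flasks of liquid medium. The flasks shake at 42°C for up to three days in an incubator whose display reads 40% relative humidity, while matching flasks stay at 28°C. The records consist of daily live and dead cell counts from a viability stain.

1. Check what is exposed to the air. Days of heat can fatally dehydrate rice seedlings, even with submerged roots, because leaves can transpire faster than roots supply water. Seedling assays therefore need a second humidity. These cells are surrounded by medium and have no shoots, so the ordinary comparison at one incubator setting is appropriate.

2. Match culture age, cell density and volume, because growth stage affects sensitivity and volume affects warming time.

3. Randomize flask positions and log the temperature in a spare flask, so you know that both lines receive the same heat.

4. Calculate viability as 100 × live cells/total cells. Divide each heated value by that of its own 28°C control, since the lines may differ before heating.

5. Compare the lines at times when killing is partial, because complete death or survival conceals differences.

6. Repeat with three independently grown batches, treating each batch as a replicate. Report a consistent deficit in the knockout as lower cellular heat tolerance in that line.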